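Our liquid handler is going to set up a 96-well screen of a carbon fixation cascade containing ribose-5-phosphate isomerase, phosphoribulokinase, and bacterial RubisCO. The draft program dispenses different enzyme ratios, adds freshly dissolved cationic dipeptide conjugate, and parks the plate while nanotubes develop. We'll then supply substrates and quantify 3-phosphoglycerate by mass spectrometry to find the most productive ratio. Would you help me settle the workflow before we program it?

Your robot should dispense finished, isolated nanotubes from one bulk stock. Bacterial RubisCO is inhibited by some of these conjugates when they are fresh and unassembled, but is barely affected by their isolated tubes. The effect is known for RubisCO itself, and you should anticipate it in a plate-based cascade. Your winning ratio might simply be the one that best offsets inhibited RubisCO, and it could change with the next powder. Sensitivity of the other two enzymes remains an open question.

1. Confirm that each enzyme has an isoelectric point below 8, to suit a cationic support at pH 8.
2. Four days ahead, prepare 10–20 mM peptide alone in pH 8.0 buffer containing 50 mM Bicine-NaOH and 10 mM magnesium chloride. Sonicate for 15 seconds, then allow 64–72 hours at room temperature.
3. Ultracentrifuge for one hour at 418,000 g and 4 °C. Throw away the liquid and take up the pellet in clean buffer. Keep this step even though it is manual. Unassembled monomer is the leading suspect and residual trifluoroacetic acid (TFA) is another, and the separation helps whichever is responsible.
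4. Have the robot mix tubes at about 0.8 mg/mL with each enzyme combination, keeping RubisCO at or below 1 mg/mL.
5. Allow 16–20 hours at 4 °C for binding. Repeat the spin in ultracentrifuge tubes, resuspend, and plate for the assay.
6. Include matching soluble cascades. RubisCO alone usually keeps around half to four-fifths of its activity, but a cascade can lose more than half.

If you want to justify the simpler program, first expose each enzyme in replicate, for the entire loading time, to buffer, newly made unassembled peptide at screening concentration, equivalent isolated tubes, and a peptide-free blank of matching measured pH and TFA. Assay without spinning. Assembly in the wells is worth trying only if neither peptide nor blank inhibits. Otherwise, build the screen around the isolated stock.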